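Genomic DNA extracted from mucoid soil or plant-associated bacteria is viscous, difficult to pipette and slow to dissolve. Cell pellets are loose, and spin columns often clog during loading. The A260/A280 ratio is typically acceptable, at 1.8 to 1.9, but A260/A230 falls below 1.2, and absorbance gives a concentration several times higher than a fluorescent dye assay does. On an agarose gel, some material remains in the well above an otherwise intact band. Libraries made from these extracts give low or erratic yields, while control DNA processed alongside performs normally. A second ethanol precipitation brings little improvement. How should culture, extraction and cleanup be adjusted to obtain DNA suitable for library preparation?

This is almost certainly extracellular polysaccharide copurifying with the DNA. It precipitates in ethanol too, which is why repeating that step fails. The best fix is to grow cells that make less, wash them before lysis and extract with CTAB.

Use a medium low in sugar, such as LB, TY or R2A broth as the strain allows, and avoid added sucrose or mannitol. Harvest in early to mid exponential phase, around OD600 0.4 to 0.6. Spin at 10,000 to 15,000 g for 10 minutes, remove the slime layer, and wash once or twice in 1 M NaCl, then in TE. Use about half your usual biomass.

Resuspend in 567 µL TE, add 30 µL of 10% SDS and 3 µL of 20 mg/mL proteinase K, and incubate for an hour at 37 °C. Treat Gram-positive cells with lysozyme first. Mix in 100 µL of 5 M NaCl, then 80 µL of 10% CTAB in 0.7 M NaCl, and heat at 65 °C for 10 minutes. Keep the salt above 0.5 M, or the DNA will precipitate with the CTAB. Extract with chloroform and isoamyl alcohol (24:1), repeating until the interface is clean. Precipitate with 0.6 volumes of isopropanol at room temperature, wash twice in 70% ethanol, and dissolve in 10 mM Tris, pH 8, without overdrying. Treat with RNase A, since RNA also inflates absorbance, and finish with a magnetic bead cleanup.

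Existing extracts can often be rescued by diluting, adjusting to 0.7 M NaCl and starting at the CTAB step. For stubborn strains, use a lightly loaded anion-exchange gravity column such as Genomic-tip. For short-read libraries, simply diluting into a low-input protocol may suffice.

Quantify by fluorescence, and aim for freely pipetting DNA with A260/A230 above about 1.8 and an absorbance estimate within about 1.5 times the dye value. Before processing the whole set, spike control DNA with one cleaned extract and confirm that its library yield holds up.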